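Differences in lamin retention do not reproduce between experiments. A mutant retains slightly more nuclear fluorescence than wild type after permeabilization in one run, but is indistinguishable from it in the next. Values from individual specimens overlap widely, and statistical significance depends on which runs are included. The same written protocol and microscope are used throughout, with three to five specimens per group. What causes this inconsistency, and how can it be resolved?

Most likely, extraction varies between runs by more than the mutant differs from wild type. With three to five specimens per group, significance will then come and go by chance, and there may be no real difference.

Small changes in detergent exposure, temperature and tissue access all matter. Make detergent fresh from a 10% stock, keep volumes and temperature constant, and stop extraction with fixative on a timer. Ideally, process both genotypes in the same drop, with one marked.

Next, consider starting lamin levels, which vary with age, stage and expression. Match specimens and normalize to unextracted controls of the same genotype in each run. Imaging can also contribute, so hold settings, depth and time since fixation constant, and subtract background.

To distinguish these, plot your existing values by run, then process one wild-type batch as three separate extractions alongside buffer controls, imaging one slide twice. Differences between extractions implicate handling, scatter among controls suggests specimens or mounting, and differences on reimaging point to acquisition.

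Then run a detergent time course and choose a point where wild type retains about half its signal. Commit to roughly four independent runs of 10 to 15 specimens per group, scored blind and analyzed with run as a block. If the confidence interval excludes a meaningful effect on retention, report that. If it remains wide, try FRAP on tagged lamin, though recovery may be too slow to be informative.

If these are worm gonads, a partly loosened lamina may still extract normally. Also measure the rim-to-interior lamin ratio in single confocal planes of your unextracted controls. It normally falls at meiotic entry, and a smaller fall than in wild type can reveal a defect that extraction misses.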